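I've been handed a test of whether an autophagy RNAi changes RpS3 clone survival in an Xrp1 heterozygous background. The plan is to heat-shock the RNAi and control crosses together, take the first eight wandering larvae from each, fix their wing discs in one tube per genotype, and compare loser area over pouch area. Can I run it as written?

Nothing here ensures that the two sets of eight contain the same kinds of animal. If a population has distinct subgroups, drawing more heavily on one moves the average without any individual responding. It reminds me of measuring a replication origin at a single site: a deletion shifts the site closer to the signal's peak, and the origin gets credit for being stronger.

My vials contain two sexes, and Minute cells cover substantially less of the pouch in males. The cause is unknown. The gap seems weaker in Xrp1 heterozygotes, but it persists. Six females in the RNAi tube and two in the control would create a rescue half the size of that gap, and the reverse draw would create an enhancement. Once the discs are pooled, I couldn't tell.

So it isn't ready. I'll sex the larvae before dissection, use females throughout, and keep female controls in every heat-shock batch. I'll also stain for apoptosis and score clone borders and centres separately, imaging down to the basal side. Border death doesn't differ detectably by sex, and I need it because killing can fall without coverage rising.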